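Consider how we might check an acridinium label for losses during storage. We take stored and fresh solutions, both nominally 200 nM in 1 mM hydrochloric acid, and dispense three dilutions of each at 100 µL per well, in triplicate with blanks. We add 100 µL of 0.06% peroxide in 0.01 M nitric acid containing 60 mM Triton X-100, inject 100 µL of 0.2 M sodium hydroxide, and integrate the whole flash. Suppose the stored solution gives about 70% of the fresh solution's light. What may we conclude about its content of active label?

I'm borrowing a trigger method developed for trace acridinium labels in immunoassays. It relies on the label being in its reactive acridinium form, on excess peroxide and base, and on each molecule emitting independently. Does my free label qualify? Both solutions are in acid, which suppresses pseudobase formation. Each well holds at most 20 pmol of label against roughly 2 µmol of peroxide, and 20 µmol of hydroxide overwhelms about 1 µmol of acid.

I wonder whether the micelles could distort the response across concentrations. Final Triton is 20 mM, giving roughly 150 µM micelles for at most 67 nM label. That is about one label per two thousand micelles, far from crowding or saturation. Any enhancement should apply equally to both solutions, and integrating the whole flash accommodates changes in its speed.

Could this much label saturate my detector? It might at the top concentration, but the dilutions would reveal that as a flattening response and a drifting ratio.

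With blank-corrected signals proportional across the dilutions, I conclude that the stored solution contains about 70% as much chemiluminescently active label as the fresh one, or roughly 140 nM if the fresh is 200 nM. That doesn't tell me how the rest was lost, or whether any coupling group remains reactive.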